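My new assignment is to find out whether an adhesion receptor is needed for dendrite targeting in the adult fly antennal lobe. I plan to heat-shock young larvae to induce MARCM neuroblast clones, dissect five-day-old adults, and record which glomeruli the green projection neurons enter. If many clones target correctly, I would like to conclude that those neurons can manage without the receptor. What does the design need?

A green lineage in the larval central brain can come from a neuroblast that stopped expressing an intact tub-GAL80 and never recombined. How far this carries into adult brains is unsettled, but my neurons descend from those neuroblasts, so I can't assume they're exempt. Correct targeting might just mean a heterozygous clone.

I'll take the larval precautions as my starting point: a single GAL4, with two tub-GAL80 copies distal to the FRT on one arm. To check them in adults, I'll count labeled lineages in about 20 hemispheres each from unshocked and shocked siblings, all five days old and raised on the same food at the same temperature. Should unshocked flies often show clones, I'll add shocked flies with no FLP, since leaky recombination makes plain subtraction unreliable.

Above all, each correctly targeted clone needs a genotype that doesn't depend on GAL4. Receptor staining can flag suspects. If residual protein clouds that, I'll try a constitutive marker beyond the FRT on the GAL80 arm and require its loss. Only verified mutants will go into my targeting table.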